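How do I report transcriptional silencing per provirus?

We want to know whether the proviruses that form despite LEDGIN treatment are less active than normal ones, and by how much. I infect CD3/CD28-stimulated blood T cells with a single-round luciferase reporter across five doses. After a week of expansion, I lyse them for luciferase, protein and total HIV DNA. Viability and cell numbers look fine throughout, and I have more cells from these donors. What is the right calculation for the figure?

Most people would divide the day 7 luciferase by the day 7 DNA, trusting that unintegrated forms have gone by then. However, that describes only the proviruses that survived the week. Cells expressing viral genes appear to be outgrown, even when the reporter lacks Env, Vpr and Nef. Your vehicle culture therefore loses active proviruses while treated cultures keep their quiet ones, which distorts the baseline for your comparison. Healthy cell counts do not rule this out, and neither does switching to an integration-specific assay on the same late lysates.

The essential change is to take both measurements early.

1. Repeat the titration with vehicle, and add raltegravir at matching multiples of its own IC50. It shows what fewer integrations alone look like, though high doses can also leave stable, weakly expressed proviruses.
2. Harvest part of each culture around day 3. Measure luciferase per unit protein, L, and integrated copies per cell, I, using nested Alu-LTR qPCR and a single-copy gene. Total DNA would include unintegrated forms.
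3. For each dose d, with 0 as vehicle, calculate residual integration as F = I(d,3)/I(0,3).
4. Plot [L(d,3)/L(0,3)]/F. This is relative expression per provirus, and values below 1 suggest silencing.
5. Repeat Alu-LTR qPCR on the same cultures around day 7 and calculate retention, R(d) = I(d,7)/I(d,3).
6. Calculate R(d)/R(0), the factor by which a late harvest inflates residual integration. If it increases with dose, label your existing data as expression among persisting proviruses. If it stays near 1, the late counts are usable.

LEDGINs retarget integration, which could change Alu-LTR detection efficiency. That should largely cancel in R, but it may affect F. The outgrowth explanation is also inferred from only a few donors, and day 3 may already include some selection, so sample days 2 and 4 if you need a precise figure.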